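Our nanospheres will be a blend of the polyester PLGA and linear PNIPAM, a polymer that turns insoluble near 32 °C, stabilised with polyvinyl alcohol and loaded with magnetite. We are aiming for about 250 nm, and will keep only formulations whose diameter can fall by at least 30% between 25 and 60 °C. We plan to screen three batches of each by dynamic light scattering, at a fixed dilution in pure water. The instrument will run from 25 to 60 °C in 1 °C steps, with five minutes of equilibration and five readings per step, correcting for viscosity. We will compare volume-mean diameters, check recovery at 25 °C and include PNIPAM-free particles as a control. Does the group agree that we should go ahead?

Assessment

A 30% fall in diameter leaves 0.7 cubed, or about a third, of the starting volume. The particles must therefore expel a great deal of water or collapse a thick swollen layer, and anything that blunts this response could push a useful formulation below the cutoff.

Water's viscosity roughly halves over this range, but that is corrected for. Magnetite absorbs light and makes volume weighting less certain, although comparing each batch with itself should cancel much of that error. Neither worries me much. Collapsed PNIPAM is sticky, and aggregates would inflate a volume mean, but dilution, salt-free water and polyvinyl alcohol all work against clumping.

The heating history troubles me more. Thirty-six steps at five minutes each take three hours, and five readings per step could easily double that. This would be harmless for a crosslinked gel with one equilibrium size at each temperature. Here, though, linear PNIPAM is only physically mixed with PLGA, whose glass transition in water is typically around 30 to 45 °C. The particles will spend hours softened, with nothing tying the two polymers together. Gradual heating gives the chains time to separate, migrate or escape, relaxing the stress that would otherwise pull the particle inward. A sudden rise makes them collapse together before much rearrangement can happen. The same formulation could therefore shrink strongly after a jump and only slightly during the ramp.

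Would the controls reveal that? PNIPAM-free particles should stay nearly constant either way, and a blend that barely shrank could return to its original diameter on cooling. All three batches would share the bias, so a false rejection would look convincing.

I would not discard formulations on the slow ramp alone. I cannot be sure how large the rate effect will be, but it is a credible risk to this selection. Also take a fresh aliquot of each batch straight from 25 °C into a preheated 60 °C cell, measure once its temperature settles, and keep formulations that reproducibly reach 30% by either route.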